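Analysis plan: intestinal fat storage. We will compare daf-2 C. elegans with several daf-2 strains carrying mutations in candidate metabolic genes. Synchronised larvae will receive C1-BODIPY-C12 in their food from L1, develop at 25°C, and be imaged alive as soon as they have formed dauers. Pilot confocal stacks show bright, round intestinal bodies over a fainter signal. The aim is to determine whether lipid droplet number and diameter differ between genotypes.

These animals are newly formed daf-2 dauers, a stage at which the bright bodies are predominantly lipid droplets. In late non-dauer larvae the same dye is brightest in gut granules, but borrowing that interpretation and masking bright objects would remove the droplets we intend to measure.

1. All strains will be imaged at dauer day 0, about 48 hours after the L1 temperature shift. Timing must match because droplet size changes during dauer entry.
2. Before finalising segmentation, we will image daf-2; glo-4 dauers, which lack gut granules, with identical timing, dye and settings.
3. If the pattern persists, gut granules contribute little, and bright objects will be retained for counting and sizing. If it disappears, they were probably gut granules, and we will measure droplets by fixed staining.
4. Fixed Oil Red O staining will provide a positive check, since it should reproduce the live pattern and any size differences between genotypes.

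Support for this assignment is limited and qualitative. If our controls agree, we will report that most labelled structures are droplets, specifying the stage and labelling method without assigning a percentage.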